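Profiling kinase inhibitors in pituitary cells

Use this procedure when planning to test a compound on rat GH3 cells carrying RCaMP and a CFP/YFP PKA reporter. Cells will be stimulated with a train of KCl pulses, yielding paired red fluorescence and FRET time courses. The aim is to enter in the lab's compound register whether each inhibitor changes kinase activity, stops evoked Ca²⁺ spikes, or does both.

1. Run matching pulse trains with and without compound. If RCaMP spikes at every pulse, enter "spikes present", since that answers the question.
2. If the compound flattens RCaMP, leave the entry open. H89 does this in KCl-pulsed MIN6 cells even though they keep spiking.
3. Express high-affinity YC-Nano50 with RCaMP in companion GH3 cultures, to catch spikes that RCaMP misses. Exclude the PKA reporter, which occupies the same CFP/YFP channels.
4. Repeat both trains exactly. Pretreat with compound and renew it after each washout so that exposure never lapses.
5. Verify that both indicators track the untreated train, because silence from a failed sensor means nothing.
6. Count reversible YC-Nano50 rises that align with pulses and exceed buffer-only changes, to exclude handling artefacts.
7. If neither indicator responds under compound, rule out resting saturation of YC-Nano50, which would mask rises, then enter "no detectable spikes". If YC-Nano50 alone responds, enter "spikes persist in companion cells, size undetermined".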